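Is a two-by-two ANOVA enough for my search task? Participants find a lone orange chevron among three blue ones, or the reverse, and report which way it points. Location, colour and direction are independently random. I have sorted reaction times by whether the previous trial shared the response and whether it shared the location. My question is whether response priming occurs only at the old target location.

No, because priming can look wholly local one trial back yet appear elsewhere from older trials. Support for this is limited, so test it yourself.

Fit response repetition, position repetition, their interaction and colour repetition for lags one to eight together. Claim strict specificity only if the different-position confidence intervals exclude a meaningful benefit both at lag one and across a prespecified older window.

Also fit a decaying sum of past response matches, weighted equally everywhere, only at the same position, or by exp(−distance/σ). Compare all three using AIC and held-out blocks.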